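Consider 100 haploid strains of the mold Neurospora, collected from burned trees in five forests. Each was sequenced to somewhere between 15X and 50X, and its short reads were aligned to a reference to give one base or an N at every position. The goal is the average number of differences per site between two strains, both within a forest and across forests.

Calls require mapped reads, and divergent reads map less reliably. Shallow strains therefore lose differences selectively.

If a site fails independently with probability q per strain, it survives in all n strains with probability (1 − q)^n. Supposing q is 0.002 at conserved sites and 0.02 at variable ones, 100 strains retain roughly 80% and 13%, respectively. Demanding completeness thus erases variation.

Instead, reduce q by admitting only strains beyond the bend where reference distance plateaus with depth. Reduce n to two by dividing each pair's differences by its jointly called sites. Compare leftover strains only at matching depths, where losses are similar.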